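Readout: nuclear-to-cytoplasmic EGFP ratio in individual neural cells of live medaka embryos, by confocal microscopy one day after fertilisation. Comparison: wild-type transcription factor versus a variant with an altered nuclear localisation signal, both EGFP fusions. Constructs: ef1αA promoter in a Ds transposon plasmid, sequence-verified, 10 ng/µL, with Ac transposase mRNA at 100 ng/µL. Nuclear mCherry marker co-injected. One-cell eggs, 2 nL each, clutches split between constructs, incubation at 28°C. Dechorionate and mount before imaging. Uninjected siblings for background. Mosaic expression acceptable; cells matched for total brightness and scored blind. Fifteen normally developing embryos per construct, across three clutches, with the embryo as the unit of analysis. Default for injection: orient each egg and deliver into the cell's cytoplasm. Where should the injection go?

The tempting alternative is the yolk, since it is a bigger target and works in zebrafish. But that relies on streaming to carry material up into the cell. Medaka yolk is a separate, membrane-bound mass, and you can't count on it to deliver plasmid and mRNA. So the question is whether putting this mixture straight into the cytoplasm could distort your ratio.

Two nanolitres gives 20 pg of plasmid and 200 pg of transposase mRNA. That volume and dose may cost some embryos, and transposition can disrupt genes, but both constructs get the same treatment. Insertions will differ between embryos, so they should add scatter rather than favour one construct. The promoter could drive enough fusion protein to strain nuclear import, although matching total brightness means you compare the two at similar loads.

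The mCherry marker does more than label nuclei, because it uses the import machinery too, as does the transposase. Could they compete with a weakened localisation signal? Possibly, but the cell already imports a great deal of its own protein, and both fusions face the same competitors. A difference would still reflect the altered signal, and moving the injection wouldn't remove the competition anyway. EGFP adds about 27 kDa, which slows passive passage through the pores, but it does so for both proteins.

Then there is the transcription factor itself, which might change cell fate or development when overexpressed. You are comparing neural cells of matched brightness in normally developing embryos, which limits that concern, and splitting clutches balances egg quality. The chorion's optical interference goes with dechorionation, and uninjected siblings cover autofluorescence. Mosaicism actually helps you outline individual cells, and a day at 28°C should give you early neural tissue with time for EGFP to mature.

None of this gives a reason to change the route. Orient each egg and inject into the cytoplasm of the single cell, as you planned.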